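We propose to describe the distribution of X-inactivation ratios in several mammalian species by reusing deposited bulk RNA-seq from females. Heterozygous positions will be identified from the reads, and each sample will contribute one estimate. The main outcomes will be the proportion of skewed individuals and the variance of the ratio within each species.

The conventional analysis fits X-linked allele fractions alone, and so attributes all imbalance to inactivation. Yet a small percentage of deposited samples are also imbalanced on autosomes, which inactivation does not touch. Including them would probably raise both of our outcomes.

Eligibility will therefore rest on each sample's two autosomes nearest in size to the X. All three chromosomes will receive the same variant calling, mapping-bias correction and filters: ten reads per allele, the deepest SNP per gene, and a cross-sample mean reference fraction of 0.40–0.60. With ten SNPs or more, we will fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, where x is the larger allele's fraction and μ lies between 0.5 and 1. Final X fits will omit pseudoautosomal and escape regions.

We expect autosomal values overwhelmingly below 0.60 and adopt that as a working cutoff. Samples reaching it on either autosome will be excluded and tallied by species. Both outcomes will be computed from the remainder, counting X values of 0.60 upward as probable skew.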